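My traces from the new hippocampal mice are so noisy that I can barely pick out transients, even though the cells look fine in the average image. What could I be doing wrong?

Most likely you are collecting too few photons per frame. Averaging thousands of frames makes even a dim recording look good, and hippocampal windows lose light easily. If single frames look like snow, check that you are near 920 nm for GCaMP, that the window is square to the objective, and that there is no bubble or clipping by the cannula. Then zoom in and raise the power gradually. Around 30 to 80 mW under the objective is typical for CA1, and extra PMT gain won't replace missing photons. Binning 30 Hz data to about 10 Hz also helps recordings you already have, though it blunts very brief transients.

Motion is the next suspect. Watch the registered movie, and see whether the noise hits many cells together during running or licking. Nonrigid registration fixes lateral movement, but cells going in and out of focus call for firmer head fixation or an implant seated more snugly.

Processing can also spoil good data. Draw ROIs around five clear cells and plot their raw fluorescence. If those look better, your neuropil subtraction may be pushing the baseline towards zero and inflating ΔF/F noise. Try a coefficient of about 0.7 or lower, and check the baseline and detector offset. Record briefly with the laser shuttered too, as stripes or flicker will reveal electrical pickup or screen light that needs shielding.

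Finally, the cells may have little signal to give. Bright, filled nuclei suggest overexpression, which looks good in an average but produces weak transients, so dilute the virus next time. If expression is dim and less than three weeks old, wait another week or two. CA1 cells also fire sparsely, particularly under anaesthesia, so test in an awake, running mouse. If you have switched to jGCaMP8f, its brief peaks can fall between frames at 30 Hz. How much that matters in CA1 is uncertain, so see whether a narrow field at about 120 Hz shows clearer transients.

The quickest overall check is to image a previously good mouse with identical settings. If it is noisy too, look at the rig or analysis. If it is clean, concentrate on the new windows and virus.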